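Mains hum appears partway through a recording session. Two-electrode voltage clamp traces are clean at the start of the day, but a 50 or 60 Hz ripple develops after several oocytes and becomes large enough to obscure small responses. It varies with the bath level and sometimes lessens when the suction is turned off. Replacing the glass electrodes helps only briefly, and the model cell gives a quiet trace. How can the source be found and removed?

The likeliest cause is a second path to ground through saline, either along the suction line to the waste bottle or through salt creeping around the chamber. Both build up during a session, and the model cell bypasses both.

While the hum is present, lift the suction tip out of the bath with the pump still running, stopping the inflow to hold the level steady. If the hum drops, empty and insulate the waste bottle, clean or replace the tubing, and add a drip break. Set the tip to sip air and liquid together so that no continuous saline column forms.

If the hum remains, look under the chamber and around the holders for leaks or salt. Rinse with distilled water, dry thoroughly, and reseal any leak. Next, swap in freshly chlorided bath electrodes and new agar bridges, keeping them well submerged, since a deteriorating or partly exposed reference also increases pickup. Change one thing at a time so you know which worked.

Failing that, keep the bath shallow, ground the cage and manipulators to one point, and unplug nearby devices in turn. A notch filter is a last resort for slow responses. Rinsing the chamber and waste line with distilled water each evening helps stop the problem returning.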